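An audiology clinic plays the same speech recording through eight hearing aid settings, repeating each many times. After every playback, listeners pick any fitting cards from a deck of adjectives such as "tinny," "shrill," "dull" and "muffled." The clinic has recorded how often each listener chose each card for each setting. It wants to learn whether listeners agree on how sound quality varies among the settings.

Model a listener's card proportions for setting s as p(s) = b + x(s)v. Here b holds baseline card preferences, x(s) is a perceived quality shared by all listeners, and the vector v specifies which cards this listener uses to express it.

Subtracting each card's mean leaves (x(s) − x̄)v. The correlation between two listeners' centered tables is therefore the cosine of the angle between their vectors. If one uses only "tinny" and the other only "shrill," it is zero despite their identical x.

Now subtract two settings within one listener: p(s) − p(t) = (x(s) − x(t))v. The Euclidean length is d(s,t) = |x(s) − x(t)| × ‖v‖. Vocabulary survives only as a multiplier, which Pearson's r ignores, so these listeners' distances correlate perfectly.

The procedure follows directly. Calculate each listener's 28 distances between distinct settings, correlate them for every pair of listeners, and average.

Real data add noise, and listeners may weight several qualities differently, so expect imperfect agreement. A shared vocabulary aligns the vectors and shrinks the advantage. The model is an idealization, which direct dissimilarity ratings can check, and matching distances never establish identical experiences.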